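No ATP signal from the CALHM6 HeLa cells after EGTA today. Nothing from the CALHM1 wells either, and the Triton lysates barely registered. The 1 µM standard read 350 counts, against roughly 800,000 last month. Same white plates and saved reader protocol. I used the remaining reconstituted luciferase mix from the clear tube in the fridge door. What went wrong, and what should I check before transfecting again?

Your luciferase mix has almost certainly gone off. The standard involves no cells and fell more than 2,000-fold, so detection failed, and today's run says nothing about either channel. Reconstituted luciferase loses activity in the fridge and luciferin is light sensitive, so weeks in a clear tube in the door would be hard on both.

You can confirm this in about half an hour without cells:

1. Prepare fresh mix and let it reach room temperature in the dark. Make fresh 1 µM ATP from a frozen stock.
2. Test old and fresh mix side by side against that standard and a buffer blank. If fresh mix gives something near 800,000 and the old stays flat, discard the old tube. A degraded standard alone wouldn't explain the weak lysates.
3. If both are flat, try another luminometer. A saved protocol won't protect against a moved filter or a blocked injector, so add the reagent by hand. If it is dark there too, replace the kit and ATP stock.
4. Once the signal returns, run a curve from 1 nM to 1 µM in your saline, EGTA buffer and Triton buffer. Luciferase needs magnesium and is sensitive to pH, so check those if only the EGTA curve is low.

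If today's samples were promptly frozen, reread them with fresh mix, treating the result as qualitative because ATP may have degraded. Any spare transfected wells could be stimulated tomorrow. Otherwise, transfect again once the curve is linear and a lysate of untransfected HeLa cells gives a strong signal. Keep CALHM1 as the positive control, since CALHM6 is unlikely to respond to brief EGTA even when the assay works, probably because it stays mostly intracellular. For CALHM6, a better bet is comparing wild-type and knockout macrophages over three hours in normal medium with poly(I:C), LPS and 1 mM ARL67156 to slow ATP breakdown.

Freeze the new mix in single-use, foil-wrapped aliquots if the kit allows it, as some formulations must stay refrigerated. On each assay day, read a blank and the 1 µM standard before stimulating, so a bad reagent never costs you a transfection.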